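Within half an hour of meeting the cytokine IL-13, a B cell adds phosphate to the signalling protein STAT6. Some donors make a shortened receptor that permits this step but suppresses the later response, so their cells look responsive at first and do little the next day. Any test that stops before the demanding part of a process can award a pass too easily, and we ask users of our computing facility to plan accordingly.

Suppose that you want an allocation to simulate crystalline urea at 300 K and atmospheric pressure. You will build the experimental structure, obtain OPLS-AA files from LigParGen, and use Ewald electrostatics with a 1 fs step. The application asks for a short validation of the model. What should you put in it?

The cheapest offering would be a minimized cell. Like the phosphate signal, it reports only a first step, since minimization finds a nearby energy minimum without asking whether warm molecules will stay there. Your next-day response is the packing after dynamics. Omit that, and you could spend the allocation on a solid that is no longer crystalline.

With these files, expect exactly that. LigParGen computes its own charges, so its output is effectively a separate force field from tabulated OPLS-AA. For urea they are much stronger, which is probably why the crystal collapses to a dense amorphous solid. Minimized lengths still fall within about 4% of experiment, and even the collapsed solid has a plausible cohesive energy.

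Please submit tabulated OPLS-AA or GAFF-D3 instead. Include at least 10 ns of constant-temperature, constant-pressure dynamics on about 5 × 5 × 5 cells, with the axes free to scale separately. Show that molecular positions and orientations stay ordered before quoting an energy.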